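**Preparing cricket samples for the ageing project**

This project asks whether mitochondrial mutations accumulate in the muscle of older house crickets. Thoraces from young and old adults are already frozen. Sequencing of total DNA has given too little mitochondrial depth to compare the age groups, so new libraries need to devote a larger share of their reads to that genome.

1. Homogenize in cold sucrose buffer and spin at 1,000 × g to clear debris.
2. Respin the supernatant, starting with 6,000 × g. Do not sequence this pellet, since leftover nuclear DNA can make it no richer than untreated tissue.
3. Centrifuge the remaining liquid at 13,000 × g and extract that pellet, which should be enriched.
4. Because these settings come from moths, first vary step 2 from 2,000 to 8,000 × g. Select by the final pellet's mitochondrial-to-nuclear qPCR ratio, provided its yield supports a library.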